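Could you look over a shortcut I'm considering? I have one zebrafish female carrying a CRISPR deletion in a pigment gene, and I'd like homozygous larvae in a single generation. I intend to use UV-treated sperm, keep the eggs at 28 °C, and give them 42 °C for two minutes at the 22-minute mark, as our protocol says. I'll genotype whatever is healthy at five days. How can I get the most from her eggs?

Try starting the shock at 18 minutes. Zygotes tolerate it best in a short window there, and being two minutes late loses the benefit. Of gynogenetic diploids that look normal on day one, about six in ten go on to inflate a swim bladder, compared with about four in ten at 12 or 24 minutes.

That doesn't promise more larvae per egg, because fewer might reach day one looking normal. So practice on other females first. Fertilize several clutches in vitro, split each evenly among 16, 18, 20 and your usual 22 minutes, and keep your temperatures and duration unchanged. Count diploid larvae with swim bladders per egg shocked, verifying ploidy with chromosome spreads. About half of your carrier's doubled embryos should be homozygous for the deletion.

Why should a few minutes matter? Nobody knows the mechanism. It probably depends on heating the zygote as pronuclear fusion ends, before prophase, though that fits imperfectly: 20 minutes is also before prophase and is poorly tolerated.

Use 18 minutes or a nearby time for your carrier if it wins per egg, and 22 if it doesn't.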